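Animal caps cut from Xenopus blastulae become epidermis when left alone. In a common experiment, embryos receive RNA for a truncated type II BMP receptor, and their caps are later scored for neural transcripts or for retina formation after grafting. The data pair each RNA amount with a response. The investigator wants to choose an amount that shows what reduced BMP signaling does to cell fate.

Use the dose that inhibits BMP most while phospho-Smad2 remains within control variation. The rule follows from how the response arises.

The truncated receptor can hinder both BMP and Activin/Nodal signaling, probably through shared ligands and receptor partners. Smad2 activity can collapse while considerable BMP activity survives. Because dual blockade favors retina, a marker plateau may combine two effects, and separating them takes two measurements.

Therefore, blot stage 15 caps across 0–500 pg per cell for phospho-Smad1/5/8, phospho-Smad2, both total Smads and a loading control. Phospho-Smad2 is faint, so load 20–75 µg of protein prepared with phosphatase inhibitors. Band intensity depends on activity and loading, so with total Smads constant:

Remaining activity = (treated phospho-Smad/loading) ÷ (control phospho-Smad/loading).

The Smad2 value sets the ceiling. If every effective dose lowers it, replace the reagent or call the treatment dual inhibition. Published findings conflict, so verify the curves in three clutches.

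The fate argument is specific to caps. Continuous dual blockade can repress eye-field genes in adherent human embryonic stem cells, so elsewhere test retina formation with and without Activin/Nodal inhibition.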